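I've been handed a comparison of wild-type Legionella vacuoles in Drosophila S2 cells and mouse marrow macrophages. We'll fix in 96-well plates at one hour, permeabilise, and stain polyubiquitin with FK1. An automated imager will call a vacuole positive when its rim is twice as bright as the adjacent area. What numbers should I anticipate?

That rule divides by the surroundings, which needn't match between samples. The same added signal gives a smaller ratio on a higher baseline. FK1 stains cytosolic polyubiquitin, so bright S2 cells would score low and look defective even with normal recruitment.

Intact marrow macrophages and U937 cells usually score roughly 55–80%, but I can't assign S2 a number. Labs report mixed results on U937 masking, and it's unconfirmed in another fly line, Kc167.

I'll check intact cells first, adding dotA wells for each host to set the cutoff, and viewing the cytosol at equal, unsaturated exposures. If wild type clearly separates, I'll use those counts. If bright cytosol buries it, I'll mark the intact result as not assessable, isolate vacuoles from postnuclear supernatants of both hosts, and stain those instead.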